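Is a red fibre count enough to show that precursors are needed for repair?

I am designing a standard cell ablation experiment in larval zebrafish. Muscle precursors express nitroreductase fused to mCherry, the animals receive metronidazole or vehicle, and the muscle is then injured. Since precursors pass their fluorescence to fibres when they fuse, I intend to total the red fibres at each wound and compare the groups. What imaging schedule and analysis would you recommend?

**Best answer:** You need the history of each fibre, because fusion is not the only way to acquire colour. Ablation appears to release abundant mCherry, which can enter damaged fibres and label them temporarily. A simple total credits these to precursors and makes ablation look less effective. The size of the error is unknown, but it matters most when little true repair remains.

1. Prepare treated and vehicle animals, with injured and uninjured myotomes in both. Only the combination of ablation and injury produces the misleading label, so you cannot subtract it using a control.
2. Record the same myotomes in 3D at fixed settings. Start between treatment and injury, return a few hours after injury, and continue daily for roughly three days.
3. Assign every red fibre to a class. Label present at baseline is pre-existing. Label that appears within hours, is restricted to wounds in ablated animals, and later fades is probable uptake. Durable label arriving from around one to two days marks candidate repair. Let the vehicle animals define that window, as larger injuries take longer.
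4. Score only the third class, and state how many fibres you rejected.
5. Settle ambiguous cases with a time-lapse at roughly ten-minute intervals. Fusion shows an identifiable mononucleate cell joining a fibre while fluorescence spreads along it.
6. Assess survival from intact mononucleate precursors relative to vehicle animals. Exclude and report rapidly moving phagocytes laden with debris. Add an independent reporter, because the transgene may miss some targets, leaving them alive and invisible.

If ablation worked, expect far fewer newly labelled fibres on day two, although a small wound may still seem to heal normally. If you end up with only same-day images, red fibres confined to the wound prove neither survival nor regeneration. Call them probable uptake and acknowledge that they could have been labelled earlier.

This explanation rests on timing and conditions, without direct demonstration. It fits poorly with lasting label or label in undamaged fibres, and should be rechecked for other tissues or reporters.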